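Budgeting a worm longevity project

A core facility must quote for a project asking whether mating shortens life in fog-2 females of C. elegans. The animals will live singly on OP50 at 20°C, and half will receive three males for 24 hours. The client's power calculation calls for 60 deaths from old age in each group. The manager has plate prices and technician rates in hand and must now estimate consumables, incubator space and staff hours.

In cohorts like these, only about 40–45% of animals may die of old age. Over half of virgins can be lost to rupture, in which the intestine extrudes through the vulva. A day of mating almost eliminates this, but about half of mated females then succumb to progeny hatching inside them. Desiccation on the wall is minor. A quote with the customary 10% margin would therefore fund roughly half the necessary experiment.

Base every cost on the required deaths divided by expected retention. Here, 60 / 0.40 gives 150 females per group, or about 180 if only a third are retained. Divide the mated figure again by the expected fraction of successful matings. Include time for recording each loss by day and cause, and for two analyses: one conditional on escaping rupture and hatching, and one counting both as deaths.

Laboratories differ in what they find, and the evidence for these rates is narrow. Make the quote provisional on a local pilot followed until every animal has died.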